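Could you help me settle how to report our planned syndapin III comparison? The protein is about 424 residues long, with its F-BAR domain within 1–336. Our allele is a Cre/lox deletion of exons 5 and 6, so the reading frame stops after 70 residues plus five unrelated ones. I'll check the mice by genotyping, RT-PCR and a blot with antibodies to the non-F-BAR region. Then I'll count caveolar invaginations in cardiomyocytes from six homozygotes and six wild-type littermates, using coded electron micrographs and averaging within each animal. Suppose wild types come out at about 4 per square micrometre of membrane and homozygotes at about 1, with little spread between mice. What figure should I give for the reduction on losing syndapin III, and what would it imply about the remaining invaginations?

Your antibodies would miss the predicted 70-residue N-terminal peptide, so could it still shape membranes or obstruct other syndapins? That is very unlikely. F-BAR activity depends on long helical bundles assembling into a dimer, and this stub lacks most of that structure. The early stop should also reduce the transcript through nonsense-mediated decay. With your checks confirming the deletion, treat the allele as a null.

Report a reduction of about 75% in caveolar invagination density, from 4 to 1 per square micrometre, with a confidence interval based on six animals per genotype. Syndapin III is needed for normal numbers of cardiomyocyte caveolae, but roughly a quarter of the usual density can form and persist without it.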